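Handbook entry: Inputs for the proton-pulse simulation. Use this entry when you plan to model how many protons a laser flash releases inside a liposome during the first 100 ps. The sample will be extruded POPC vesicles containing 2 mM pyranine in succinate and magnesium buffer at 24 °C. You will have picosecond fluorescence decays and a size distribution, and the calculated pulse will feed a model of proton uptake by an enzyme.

A simulation built on pyranine's bulk transfer rate, about 9 ns⁻¹, risks releasing its protons too early. In these vesicles, the apparent rate is only about half that.

1. Pass the finished vesicles through Sephadex G-25, because external dye decays quickly and conceals the slower interior signal.
2. Excite at 400 nm and collect at 470 nm to follow the protonated form.
3. Fit the initial decay with the instrument response included, since it blurs early times. Try 5 ns⁻¹ as a starting value and leave it free.
4. Take any enzyme-free reference from identically loaded, filtered vesicles, so that encapsulation is not credited to protein.

Is this sure to work? It gives the trapped dye's effective rate whether the membrane or the enclosed solution is responsible, a question that remains open. It does not guarantee an exact microscopic constant, especially near your time resolution. If dilute dye in water fits well below 9 ns⁻¹, repair the response or fit first. Then enter the measured vesicle rate in the simulation.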